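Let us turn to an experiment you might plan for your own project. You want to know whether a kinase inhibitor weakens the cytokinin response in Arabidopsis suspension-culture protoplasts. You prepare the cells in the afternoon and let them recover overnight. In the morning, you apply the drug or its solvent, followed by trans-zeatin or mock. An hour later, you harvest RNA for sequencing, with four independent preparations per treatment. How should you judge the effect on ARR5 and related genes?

Notice that the measurement is RNA from the cells' own genes. That tells you whether the overnight recovery deserves any worry.

Had you transfected an ARR5 luciferase reporter and watched the light, it would. Basal luminescence rises overnight, presumably because the enzyme accumulates, and most of the induction disappears from view. You would start reading around six hours after transfection, and you would supply ARR2 because that reporter responds so weakly alone.

Here, though, there is no pool of reporter enzyme contributing to your counts. Endogenous cytokinin-responsive transcripts are induced to a similar extent at six and sixteen hours. So keep your schedule, and leave the cells with their own response regulators.

Analyse the data in the standard way. Normalise the counts and confirm that zeatin induces ARR5 and its relatives in the solvent controls. Then fit a model with preparation, hormone, drug and the hormone-by-drug interaction, correcting for multiple testing. That interaction answers your question, because it tells you whether induction is smaller when the drug is present.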